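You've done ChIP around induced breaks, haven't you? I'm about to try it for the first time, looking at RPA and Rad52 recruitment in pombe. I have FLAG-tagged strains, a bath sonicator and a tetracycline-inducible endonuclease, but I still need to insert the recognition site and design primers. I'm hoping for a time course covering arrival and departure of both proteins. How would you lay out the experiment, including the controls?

I haven't done bench work myself, but I'd start by inserting the site in a unique region away from highly transcribed genes, which give ChIP background. Choose an internal position with essential genes on both sides, since a break near a dispensable chromosome end can heal by replacing the tip, deleting your primer sites along the way. Check cutting by qPCR across the site before attempting ChIP, aiming for at least 70%.

Design 80 to 150 bp amplicons about 0.3, 1, 3 and 10 kb away on both sides, plus one on another chromosome. Pilot samples at 0, 30, 60, 120, 240 and 360 minutes. Departure requires repair, and continued cutting destroys both sisters, so provide an uncuttable donor or flanking repeats for single-strand annealing. Wash out the inducer once cutting plateaus, and follow repair by PCR, extending the course if needed.

Fix about 50 mL at OD600 0.5 per sample in 1% formaldehyde for 15 minutes, quench with 125 mM glycine, and bead-beat. Titrate sonication in a cold bath to give 200 to 500 bp fragments. Use separate strains for the two FLAG-tagged proteins, with three biological replicates.

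Include uninduced, untagged and no-site controls, and check that the tagged strains have normal MMS resistance. Report percent input relative to the distant locus, using each time point's own input because resection depletes DNA near the break. Expect RPA to arrive with or slightly before Rad52, which may take 10 to 15 minute sampling to resolve.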